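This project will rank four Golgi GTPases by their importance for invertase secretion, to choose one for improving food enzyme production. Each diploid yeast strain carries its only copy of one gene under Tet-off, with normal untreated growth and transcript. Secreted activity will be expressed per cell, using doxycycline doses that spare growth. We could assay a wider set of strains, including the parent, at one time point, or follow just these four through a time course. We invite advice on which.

One might fear that repressed cultures will secrete less merely because they hold fewer cells, but your doses and per-cell measure deal with that. I am more troubled that the time course scores each candidate against its own processed starting material. Whatever the processing has already accomplished gets subtracted from the answer. In rock weathering, fresh crushed samples can release more to an extractant than weathered ones, probably from surfaces exposed by crushing, so new products are underestimated.

Your four baselines have each lost an allele and native regulation, possibly with different consequences. The gene on which secretion depends most delicately could be so compromised already that doxycycline barely adds to the damage. It would rank last, and you would discard your best candidate.

Please take the wider set. Tet-off strains can be partial mutants before repression, however normal their growth and transcript, and we don't know how often. Give each an add-back by integrating its gene with roughly 1 kb of native sequence on either side. Assay secretion in the parent, four conditional strains and four add-backs together, with and without doxycycline. Check that any untreated deficit is rescued by the matching add-back, then rank the genes by repressed secretion relative to wild type, corrected for any effect of doxycycline on the parent.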